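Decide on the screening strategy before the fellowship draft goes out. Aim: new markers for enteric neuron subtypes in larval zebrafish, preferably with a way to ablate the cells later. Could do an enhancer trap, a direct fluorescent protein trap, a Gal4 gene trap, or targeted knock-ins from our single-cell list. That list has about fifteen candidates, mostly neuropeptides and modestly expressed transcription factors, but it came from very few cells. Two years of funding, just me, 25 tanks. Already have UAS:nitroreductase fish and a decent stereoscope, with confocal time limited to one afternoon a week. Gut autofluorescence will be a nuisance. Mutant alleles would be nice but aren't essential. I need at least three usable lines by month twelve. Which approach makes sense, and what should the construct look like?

I'll go with targeted Gal4 knock-ins. Random traps would rarely hit an enteric subtype, and I can't screen enough founders alone with 25 tanks. Gal4 also amplifies modest expression and drives my existing nitroreductase line, which a direct fluorescent trap wouldn't.

The weak point is my candidate list, so the first two months go to HCR in situs at five days, with HuC/D or phox2bb marking neurons. I'll choose five or six genes, favoring abundant neuropeptides with distinct patterns. Expression in brain or enteroendocrine cells counts against a candidate, since those cells would be ablated too.

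The construct will be a GeneWeld-style donor with 48 bp homology arms, released in vivo by a universal guide. It will carry in-frame P2A, KalTA4, a stop and a polyA signal, plus a lens marker for sorting. I'll target an early coding exon, probably giving a mutant allele as well. For neuropeptides, the insertion must precede the signal peptide or disrupt it near the start, so that Gal4 isn't drawn into the secretory pathway. After checking that each guide cuts well, I'll start with about 150 pg Cas9 mRNA, 25 pg of each guide and 10 pg donor.

I'll inject in months three and four, check junctions in pooled embryos and raise about 50 fish per gene. That takes roughly twelve tanks, leaving four for stocks and nine for F1s. Founder screening falls in months six to eight, and validation by junction sequencing, HCR and ablation by month twelve. Screening unfed larvae in the red channel should reduce gut background, saving the confocal for confirmation. I'll test my UAS line for silencing now, and pilot ablation at 5 to 10 mM metronidazole for 24 hours.

Three lines is plausible but tight, so I'll start Tol2 promoter or BAC Gal4 constructs for the best two genes in parallel. If few candidates validate, I'll draw replacements from published enteric datasets.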